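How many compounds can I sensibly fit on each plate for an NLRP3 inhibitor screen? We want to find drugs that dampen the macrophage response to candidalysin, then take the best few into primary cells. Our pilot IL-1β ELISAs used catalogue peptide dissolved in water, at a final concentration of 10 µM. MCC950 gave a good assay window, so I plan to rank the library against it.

Validate the stimulus before laying out plates. Water-reconstituted candidalysin is often mostly microparticles, which hide its real activity and can switch on NLRP3 after uptake. Your screen could end up selecting blockers of particle-induced inflammation.

Start again from powder, making 1 mM in pure DMSO. Titrate around 1 µM and downward with matched vehicle, and confirm at 200× that microparticles are absent. Then retest MCC950 against both stocks. Not every lab sees the same thing, so verify it yourself. If the window disappears with the DMSO stock, reconsider NLRP3 as your target.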